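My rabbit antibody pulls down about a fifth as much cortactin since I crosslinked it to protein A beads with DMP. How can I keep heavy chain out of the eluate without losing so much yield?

DMP has probably modified lysines in or near the antigen-binding site. If this is for Westerns, I'd drop the crosslinking and detect with a mouse anti-cortactin and cross-adsorbed secondary, or use a conformation-specific anti-rabbit secondary. Cortactin runs at about 80 to 85 kDa, so a fully reduced sample on an 8% gel separates well from heavy chain.

If heavy chain really must stay out, as for mass spectrometry, try these in order:

- Crosslink more gently. Compare 2, 5 and 10 mM fresh DMP for 30 minutes against the usual 20 mM. BS3 is worth trying, though it also targets lysines.
- Skip crosslinking and elute with the immunizing peptide, if there is one, which leaves most antibody on the beads.
- Switch antibody, or use tagged cortactin with nanobody beads.

First, run a small comparison of untreated beads, mock-treated beads taken through every step without DMP, and crosslinked beads. Blot the flow-through and eluate. Poor capture only with DMP confirms chemical damage. Poor capture with the mock too implicates the buffers, although any acid pre-wash must be omitted from the mock because it strips uncrosslinked antibody. Test that wash separately on crosslinked beads.

If cortactin leaves the flow-through but never appears in the eluate, elution is the problem. Use SDS buffer without reductant at 70 °C for 10 minutes, then add DTT after removing the beads.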